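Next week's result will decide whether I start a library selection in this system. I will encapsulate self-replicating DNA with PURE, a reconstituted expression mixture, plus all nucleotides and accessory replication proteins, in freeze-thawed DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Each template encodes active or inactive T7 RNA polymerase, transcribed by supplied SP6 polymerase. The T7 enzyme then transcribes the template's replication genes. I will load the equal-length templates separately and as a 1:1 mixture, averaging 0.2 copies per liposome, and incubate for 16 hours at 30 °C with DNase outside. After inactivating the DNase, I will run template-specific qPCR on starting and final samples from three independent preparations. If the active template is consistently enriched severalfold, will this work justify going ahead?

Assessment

Your selection depends on each T7 polymerase staying with the DNA that encoded it, so shared liposomes are the first concern. At 0.2 copies per liposome, the mixture averages 0.1 active copies, and Poisson loading gives an inactive template about a 10% chance of having an active companion. Larger liposomes will be shared more often, but these passengers reduce enrichment and cannot create it. Freeze-thawing also exchanges contents, though it does so before any polymerase has been expressed.

During incubation, the replication genes might be transcribed without the encoded enzyme, through SP6 readthrough or any T7 polymerase in the PURE mixture, which standard formulations contain. Either source would serve both templates and push their ratio toward one. That could explain a failed experiment, but severalfold enrichment would show that the background is low enough for selection to work.

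DNA that was never encapsulated, or that escapes later, meets the DNase and drops out. This may lower total recovery considerably, but two nearly identical templates of equal length should be lost in the same proportion. The same holds for any DNase that survives inactivation and attacks the released DNA.

At the qPCR step, one assay could be more efficient than the other. Comparing final with starting samples cancels a constant detection bias, leaving only the part that depends on the change in cycle number. Even amplification factors of 2.0 and 1.9 across a five-cycle shift give only a 1.3-fold error. Your separately loaded templates will reveal cross-detection and show how each replicates alone, while three independent preparations guard against a lucky batch.

Yes, consistent severalfold enrichment would justify starting the library selection, and I am fairly confident of that. The mixed sample directly tests whether an active polymerase favors its own gene in the presence of a competitor, and the plausible artifacts either weaken that advantage or are too small to imitate it. Go ahead as planned.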